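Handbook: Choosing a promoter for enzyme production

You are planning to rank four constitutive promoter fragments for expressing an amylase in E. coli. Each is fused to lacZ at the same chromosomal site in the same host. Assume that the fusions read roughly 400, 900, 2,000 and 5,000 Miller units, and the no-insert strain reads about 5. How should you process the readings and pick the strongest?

The standard treatment is to subtract the no-insert mean, and its weakness appears only when a fusion reads close to that control. There, a fragment's own background can lie a few units below the no-insert value, enough to conceal a weak promoter. Your lowest fusion reads about 400, so a few units cannot alter the ranking, and the no-insert control is adequate.

1. Average the readings from at least three independent cultures per strain, grown and assayed together. Shared conditions make the fusions comparable, and independent cultures capture biological variation.
2. Take the no-insert mean away from each fusion's mean. This accounts for background as closely as signals of this size require.
3. Give each difference a standard error equal to the square root of the summed squared standard errors of fusion and control, since both means are measured quantities.
4. Rank the corrected values, which are separated by hundreds or thousands of units. Choose the fragment reading about 5,000 as the strongest promoter for the amylase construct.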